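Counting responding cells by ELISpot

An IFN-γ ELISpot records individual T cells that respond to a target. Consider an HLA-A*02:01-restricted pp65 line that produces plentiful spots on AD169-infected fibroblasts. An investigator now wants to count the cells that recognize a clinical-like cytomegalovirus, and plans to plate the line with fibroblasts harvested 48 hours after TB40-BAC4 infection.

Plan for counts as low as background, and run uninfected, peptide-loaded and AD169 targets alongside. AD169 is a poor predictor because its exceptional pp65 load probably allows presentation before evasion starts. With less antigen, US11 alone appears able to silence this response at 48 hours, although TB40-BAC4 lacks US2, US3 and US6. Pretreating with IFN-γ may not help. Evidence is limited and mixed across laboratories, and engineered T cells cultured with targets from infection onwards can respond. Test timing, dose and effectors one at a time in your own system.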